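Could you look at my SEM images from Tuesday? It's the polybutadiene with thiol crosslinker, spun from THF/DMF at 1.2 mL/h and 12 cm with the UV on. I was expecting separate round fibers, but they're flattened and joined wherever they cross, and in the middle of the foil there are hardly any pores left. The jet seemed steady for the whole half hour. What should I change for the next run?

From your description, my best bet is that the fibers are landing wet with DMF, especially as the center is worst. Drop to 0.5 mL/h and lengthen the gap to 18 cm, adjusting the voltage to keep the jet steady.

Undercuring is also likely, because polybutadiene flows at room temperature even when dry. Bring the lamp closer, covering the lower jet and foil while shading the needle.

Collect two 30 second samples, give one extra UV immediately, and watch both under an optical microscope. If both start out flat, reduce the DMF. If they start round and only the one without extra UV slumps, increase the light or photoinitiator.

Should only long runs fuse, move the foil periodically or use a rotating drum, so each layer cures before being buried.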